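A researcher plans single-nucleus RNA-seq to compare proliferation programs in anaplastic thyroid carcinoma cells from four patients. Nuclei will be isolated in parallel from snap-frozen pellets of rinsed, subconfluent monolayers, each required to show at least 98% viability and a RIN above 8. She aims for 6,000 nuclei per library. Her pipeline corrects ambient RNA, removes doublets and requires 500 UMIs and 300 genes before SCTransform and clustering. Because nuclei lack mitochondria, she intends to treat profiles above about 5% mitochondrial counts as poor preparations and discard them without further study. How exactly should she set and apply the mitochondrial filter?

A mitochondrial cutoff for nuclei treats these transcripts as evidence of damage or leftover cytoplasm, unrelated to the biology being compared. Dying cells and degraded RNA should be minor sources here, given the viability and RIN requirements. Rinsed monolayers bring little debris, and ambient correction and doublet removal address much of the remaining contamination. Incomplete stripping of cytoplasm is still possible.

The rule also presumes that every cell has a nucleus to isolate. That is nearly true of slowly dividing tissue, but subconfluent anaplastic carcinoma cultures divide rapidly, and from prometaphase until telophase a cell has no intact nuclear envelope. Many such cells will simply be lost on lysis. Would a looser filter bring them back? It would not, because that loss happens during isolation. Mitosis is also a brief part of the cycle, and the intact S and G2 nuclei that supply most of the proliferation signal should pass normally.

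Is there any substantial population, then, for which a high mitochondrial fraction would be biology? In a piece of anaplastic tumour there could be, since whole regions may have been dying in the patient. Her material is rinsed, subconfluent monolayers at 98% viability or better, with no such regions. High fractions here most likely mean attached cytoplasm or debris.

She should go ahead as planned. For each nucleus, she should calculate 100 times the mitochondrial UMIs divided by total UMIs, and discard profiles above 5% before SCTransform and clustering, using the same cutoff for all four patients. Recording the fraction removed from each library will expose a poor isolation. The discarded profiles need no further study.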